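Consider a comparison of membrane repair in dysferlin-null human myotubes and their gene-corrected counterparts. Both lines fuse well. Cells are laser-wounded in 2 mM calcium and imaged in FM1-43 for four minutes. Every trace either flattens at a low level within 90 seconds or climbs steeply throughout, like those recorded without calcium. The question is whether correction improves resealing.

Compare the fraction of traces that plateau in each line, across independent experiments.

Short recordings can mislead after partial knockdown, when up to about half may be intermediate. Cells must then be mapped on a grid and scored for presence an hour later, and annexin shRNAs may need adding after differentiation starts to preserve fusion. Here, fusion is normal and every trace has a clear reading, so dye kinetics suffice. Experience differs among laboratories, so confirm the separation against controls with and without calcium in each session.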